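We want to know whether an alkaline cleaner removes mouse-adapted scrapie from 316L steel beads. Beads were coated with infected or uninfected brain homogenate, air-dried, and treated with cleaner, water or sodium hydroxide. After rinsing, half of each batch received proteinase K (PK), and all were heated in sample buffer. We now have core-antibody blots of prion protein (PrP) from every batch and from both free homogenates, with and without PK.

The scoring rule follows from how each band arises.

A band's presence means that the antibody's target survived, while its position reflects how much of the protein was cut away. In free homogenate, PK destroys normal PrP and trims the disease-associated form, so survival comes with a move from about 25–35 to 19–30 kDa.

After drying and digestion on steel, survival can come without that move, leaving weaker bands in their starting positions. Steel may shield the cleavage sites, although this is unproven. Requiring a shift could therefore pass a cleaner that failed.

Survival must then be distinguished from incomplete digestion of normal PrP. Matched uninfected beads do this, since they share the surface and the treatment. In the water-treated pair, require clear signal from both without PK, complete loss from uninfected beads with PK, and persistence on infected beads. Confirm that uninfected homogenate clears and infected homogenate shifts.

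With those conditions met, count shifted or unshifted bands after the cleaner as residual contamination, and compare them with the water and hydroxide lanes. Even a blank lane needs a bioassay to establish lost infectivity.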